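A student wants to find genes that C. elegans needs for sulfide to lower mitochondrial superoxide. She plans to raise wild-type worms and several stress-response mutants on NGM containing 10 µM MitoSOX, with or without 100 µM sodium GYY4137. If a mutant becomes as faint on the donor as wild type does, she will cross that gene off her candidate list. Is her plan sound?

**1. Would a faint mutant show that its gene is dispensable?**

No. Sodium GYY4137 can quench MitoSOX on the growth plate, whatever the worms' genotype. A mutant that has lost the biological response could still go dark, and she would discard the very gene she wants. Even the wild-type decrease would not establish that superoxide fell.

**2. What should she measure before comparing strains?**

She needs seeded plates without animals, holding vehicle (V), donor (D), vehicle with dye (VM), or donor with dye (DM), all mixed and incubated as in her screen. If the fluorescence difference DM − D is smaller than VM − V, the donor interferes.

**3. How can she sort her candidates if it does?**

She can first try dosing without dye, washing, and staining on donor-free plates. Vehicle worms given donor briefly before the wash should match ordinary vehicle worms. This is not a proven fix, since internalized donor could interfere and responses could fade. She should keep every gene on her list until this assay or another redox sensor is validated with the donor.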